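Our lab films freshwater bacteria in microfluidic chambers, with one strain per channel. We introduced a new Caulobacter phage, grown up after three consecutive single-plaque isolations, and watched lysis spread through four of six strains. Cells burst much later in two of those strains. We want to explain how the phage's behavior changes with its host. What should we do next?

Start by establishing how many phages entered the chip. Triple plaque isolation can carry along an unrelated phage, and your movies cannot identify which one burst a cell. Both the host list and the timing currently describe the suspension.

Sequence that suspension, assemble from scratch, and review all contigs with substantial coverage. In parallel, size many intact virions by electron microscopy. Given two genomes and clearly distinct tails, make a tentative assignment using tail A / tail B ≈ tape measure gene length A / gene length B. If it is mixed, isolate and verify each member before filming again.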